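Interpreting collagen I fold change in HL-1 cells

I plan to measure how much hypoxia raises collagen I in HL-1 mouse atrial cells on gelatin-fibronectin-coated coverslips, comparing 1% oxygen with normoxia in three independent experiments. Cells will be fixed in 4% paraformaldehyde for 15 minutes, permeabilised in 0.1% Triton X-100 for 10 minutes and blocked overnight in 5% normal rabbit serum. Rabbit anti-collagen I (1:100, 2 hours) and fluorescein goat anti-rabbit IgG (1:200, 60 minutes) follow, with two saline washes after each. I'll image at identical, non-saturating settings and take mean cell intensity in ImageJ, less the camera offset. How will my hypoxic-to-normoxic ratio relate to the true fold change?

The ratio tracks collagen only if nearly all the fluorescence comes from the primary antibody. Could the secondary bind elsewhere? Ordinary nonspecific sticking is usually modest, but here the block supplies its actual target. Normal rabbit serum at 5% contains roughly 0.5 mg/mL rabbit IgG, which will adsorb to the cells and coating overnight. Saline washes won't remove it all, and goat anti-rabbit IgG will label what remains.

Both groups therefore gain a background that subtracting the camera offset leaves in place. Sharing it doesn't make it cancel in a ratio. For illustration, true signals of 30 and 10 with a background of 20 give 50/30, turning a threefold rise into about 1.7-fold.

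Block with normal goat serum or BSA instead, and subtract the cell intensity of no-primary controls for each oxygen condition.

As planned, your ratio will be pulled towards 1 and underestimate the true increase, possibly enough to hide it altogether.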